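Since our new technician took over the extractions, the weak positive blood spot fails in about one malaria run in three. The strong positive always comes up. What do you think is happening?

Most likely the new technician is recovering less DNA, which only shows near the detection limit. Watch an extraction, checking punch number, lysis time and elution volume first. If you lyse in hot guanidine thiocyanate, ask whether the failed batches sat overnight, and keep to one or two hours. Overnight heating may lose scarce parasite DNA while the human control looks fine. Then look for carryover of inhibitors, such as Chelex beads or column wash ethanol. Spinning again and transferring only clear supernatant, or adding a dry spin for columns, fixes that.

The weak card could also have deteriorated, so have the technician and an experienced colleague each extract six replicates from it, and run them together. If only the technician's fail or come up late, it's technique, and improvement at a 1:5 dilution points to inhibition. If both struggle, try a fresh card, then fresh PCR reagents.

Meanwhile, re-extract the negatives from failed runs, since light infections could have been missed.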